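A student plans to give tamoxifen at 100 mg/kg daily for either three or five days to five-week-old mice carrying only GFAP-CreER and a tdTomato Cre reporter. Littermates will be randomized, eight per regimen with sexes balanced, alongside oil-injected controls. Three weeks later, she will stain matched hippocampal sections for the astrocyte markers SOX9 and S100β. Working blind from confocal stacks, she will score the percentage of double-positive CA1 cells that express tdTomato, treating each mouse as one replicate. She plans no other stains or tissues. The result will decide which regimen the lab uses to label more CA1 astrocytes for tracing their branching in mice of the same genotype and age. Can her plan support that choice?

I need to know whether this count will show which regimen labels more CA1 astrocytes. The denominator comes first. SOX9 and S100β are detected independently of the reporter, and requiring both largely excludes the oligodendrocyte-lineage cells that S100β alone would admit. Two extra doses would have to change that population substantially for the percentage to misrank the regimens, which is implausible for a mostly nondividing population defined this way.

GFAP-CreER is also active in neural stem cells, so I wonder about labeled progeny. In the hippocampus, those new neurons stay in the dentate gyrus, and they would fail her marker criteria anyway. Recombination in other organs cannot alter a CA1 count, and these mice have no floxed gene whose loss could feed back on the brain. I see no need for more stains or tissues.

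Next I check timing. Tamoxifen and its active metabolites clear over days, and tdTomato fills cells within a week or two. At three weeks, a two-day offset should matter little. The oil controls will reveal leaky recombination.

The totals are 300 and 500 mg/kg, so saturation is possible. If each dose recombined 20% of the remaining cells, I would expect about 49% against 67%. At 60% per dose, I would expect 94% against 99%. Assuming a standard deviation of ten points between mice, eight per group gives a standard error of five points on the difference and good power for a gap of about fifteen. She would probably detect the first case, while a near tie would reasonably favor fewer injections. Either result is usable.

Could denser labeling defeat the tracing? Neighboring labeled astrocytes can blur each other's finest tips, but they occupy largely separate territories, so the main branches can still be followed outward from each soma. The lab's stated aim is more labeled cells, and her confocal stacks will already show what that density looks like. The later mice share the genotype and age, so the result should transfer.

Her plan supports the choice, and she should run it as designed.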